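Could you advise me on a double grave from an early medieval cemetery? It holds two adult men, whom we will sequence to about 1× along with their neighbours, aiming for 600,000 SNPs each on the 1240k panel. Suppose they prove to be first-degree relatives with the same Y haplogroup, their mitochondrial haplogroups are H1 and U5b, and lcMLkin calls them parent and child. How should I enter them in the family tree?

Enter them as father and son. The call that needs care in data of this quality is a sibling call based only on k0, the fraction of the genome with no allele identical by descent. lcMLkin sometimes places a true parent and child in the sibling cluster, so when sex, age and uniparental markers permit both relationships, you need to examine sharing along the chromosomes.

Your men's mitochondrial lineages already decide the matter. Full brothers inherit their mitochondria from the same woman, so one could not carry H1 while the other carried U5b. For two first-degree male relatives, that leaves father and son, which agrees with both lcMLkin and the shared Y haplogroup. Imputation and segment analysis are unnecessary for this decision.

After your routine quality control, work out which man is the father from their other relatives and the dating evidence. Age at death will not tell you, since a son can live to be older than his father did. Draw the father–son link now, and add its direction when that evidence supplies it.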